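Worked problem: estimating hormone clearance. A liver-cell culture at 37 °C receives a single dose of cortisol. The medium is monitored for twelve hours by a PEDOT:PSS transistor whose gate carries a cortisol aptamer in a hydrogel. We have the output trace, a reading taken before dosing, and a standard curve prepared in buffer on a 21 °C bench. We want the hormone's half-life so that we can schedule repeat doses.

The half-life depends on correct concentrations, and the bench curve cannot supply them. Because cortisol is neutral, the transistor detects the change in DNA shape that accompanies binding. Compaction lowers the output and extension raises it. Warming alters the unbound fold, so the response at 37 °C may vanish or reverse although cortisol still binds. Clearance could then resemble stability or accumulation, even after the predose reading is subtracted.

First recalibrate the same device in cell-free medium at 37 °C. Stabilize the baseline and add ascending standards for about 15 minutes each, in triplicate, alongside a nonbinding-strand control. Fit the signed output change to S = Smax·c/(K + c), where c is concentration, K is the apparent dissociation constant and the plateau Smax may be negative.

If the response is reproducible, convert unsaturated readings with c = K·S/(Smax − S). For first-order loss, ln c against time has slope −k, and the half-life is 0.693/k.

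If the warm calibration is flat, the trace cannot yield a half-life. Screen other aptamers across temperatures, including 37 °C, and record again.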